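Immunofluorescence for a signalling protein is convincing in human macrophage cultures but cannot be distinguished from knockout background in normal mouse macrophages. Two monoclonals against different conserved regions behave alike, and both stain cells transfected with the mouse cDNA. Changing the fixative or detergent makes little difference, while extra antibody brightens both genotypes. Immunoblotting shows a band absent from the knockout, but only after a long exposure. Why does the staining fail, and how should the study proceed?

The protein is most likely too scarce in these mouse macrophages for conventional immunofluorescence. The weak, knockout-sensitive band shows that it is present, while the transfectants show that both antibodies recognise the fixed mouse protein, at least when it is abundant. Extra antibody merely raises nonspecific binding, and a third clone is unlikely to help.

I would stop adjusting fixation and proceed as follows:

1. Compare human and mouse lysates on one blot using a dilution series, supported by transcript data. The difference could reflect species, macrophage source or culture conditions.
2. Test a stimulus known to induce the protein, or a mouse macrophage population that expresses more. Confirm the increase by blot before imaging.
3. Make one attempt at better contrast, using Fc blocking, a far-red fluorophore and tyramide amplification with less primary. Proximity ligation is an alternative if the antibodies can be paired. Amplification raises background too, so accept only a clear separation from knockout cells processed and imaged identically.
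4. If that fails, measure abundance by immunoblot, with immunoprecipitation first if needed, and assess location by fractionation and function by a downstream readout that is lost in the knockout.

If imaging in mouse cells is essential, check for an existing BAC transgenic line overexpressing the unmutated mouse protein from its own promoter, as there is for Lrrk2. The extra copies may lift the signal above background, but confirm that against knockouts and report the results as overexpression, which can alter cell behaviour. For native levels, knock a sensitive epitope tag into the endogenous locus. Low-level expression of tagged cDNA is quicker but can distort localisation. Otherwise, keep the imaging in human cells, validated by their own knockout or knockdown, and report the mouse protein as below the staining detection limit.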